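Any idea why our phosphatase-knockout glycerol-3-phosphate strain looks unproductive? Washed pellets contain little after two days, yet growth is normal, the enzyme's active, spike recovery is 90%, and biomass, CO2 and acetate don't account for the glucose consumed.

Your product is probably in the medium you've been discarding. Glycerol-3-phosphate can escape during culture or washing, which would explain both the empty pellets and the missing carbon. Its charge won't stop it leaving through transporters or damaged membranes, and normal growth can hide a leaky fraction of cells. Spiking a pellet extract wouldn't reveal that loss.

Assay the spent medium, washes and unwashed pellet from one culture, using standards made in medium, and compare total amounts. Sample at about 8, 24 and 48 hours, since cells may reclaim the product once glucose runs out. If it peaks early, harvest then.

Measure glycerol too. If that dominates, remaining phosphatases are hydrolysing your product, so keep phosphate in excess to repress alkaline phosphatase before considering more knockouts. If neither compound appears, check the supernatant by HPLC for pyruvate, lactate and ethanol to see where the carbon is being diverted.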